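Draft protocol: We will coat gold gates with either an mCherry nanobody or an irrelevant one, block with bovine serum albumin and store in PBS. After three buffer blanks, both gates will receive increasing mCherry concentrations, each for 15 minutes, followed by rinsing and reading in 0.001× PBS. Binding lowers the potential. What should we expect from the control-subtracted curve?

Comments: Salt screening is the familiar worry, but your dilute reading buffer already addresses it.

Less obviously, the comparison gate undergoes the treatment too, and a baseline that reacts changes the gap. Immunologists overrate mutant B cells in this way when the normal cells sharing their mouse slow down.

Your control may rise after meeting mCherry, even though it is blocked and the protein rinses off. This unexplained shift escapes buffer blanks, so expect a downward curve that may overstate binding. Please amend the draft as follows.

1. Replace plain storage with 10 nM lysozyme in 1× PBS, overnight at 4 °C, for all gates.
2. Run the whole series on conditioned and unconditioned spare controls. The conditioned ones should remain within blank variability.
3. Plot both gates before subtracting, and confirm that the sensing gate supplies the concentration dependence.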